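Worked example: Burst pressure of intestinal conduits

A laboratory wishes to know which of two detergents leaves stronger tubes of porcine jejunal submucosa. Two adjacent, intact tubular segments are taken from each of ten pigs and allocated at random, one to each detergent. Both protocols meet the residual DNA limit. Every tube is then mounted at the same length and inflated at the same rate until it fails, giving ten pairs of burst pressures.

A hurried comparison of two independent groups would discard the pairing and let variation among pigs obscure the detergent effect. The ordinary paired analysis is correct here.

A more serious error can occur when this tissue is opened and divided lengthwise. One treatment may receive the smooth region and the other the wrinkled region, which can differ in mechanical response and cell support despite similar composition. Treatments must then be compared within regions. These specimens, however, are intact tubes. Each includes the whole circumference, so both detergents receive both regions, and the whole tube is the object of interest.

For each pig, subtract the burst pressure under detergent B from that under detergent A. Plot the ten differences to check for outliers or marked skew, then calculate their mean and standard deviation, s. The 95% confidence interval is the mean ± 2.262 × s / √10. If it excludes zero, its sign identifies the detergent that leaves stronger conduits. The conclusion concerns strength on the bench and does not establish performance after implantation.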